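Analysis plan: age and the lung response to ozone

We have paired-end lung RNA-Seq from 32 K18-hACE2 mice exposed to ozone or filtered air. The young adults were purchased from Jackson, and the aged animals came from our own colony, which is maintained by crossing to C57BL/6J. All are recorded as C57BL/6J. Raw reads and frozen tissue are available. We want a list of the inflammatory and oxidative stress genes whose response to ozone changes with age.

A gene list made straight from these records could credit age with differences due to genetic background. C57BL/6J carries a deletion in the redox gene Nnt, but K18-hACE2 was founded on C57BL/6J × SJL/J. Purchased mice can carry intact Nnt, and a backcrossed colony can remain mixed. We will therefore genotype all 32 animals before fitting any model.

For each mouse, we will count read pairs with exact 31-base matches to retained exon 2 and deleted exon 9, after confirming that our target lies within the deletion. Clear support for both identifies a carrier of the intact allele. To judge a zero for exon 9, we will multiply the exon 2 count by half the exon 9 to exon 2 ratio in similarly prepared carriers. We will call homozygous deletion only if this comfortably exceeds five. PCR will settle uncertain calls and zygosity.

We will then tabulate genotype against source, age and exposure. If it varies independently, it becomes a covariate. If it tracks age, as source already does, we will report the comparison as confounded without claiming that Nnt caused the differences.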